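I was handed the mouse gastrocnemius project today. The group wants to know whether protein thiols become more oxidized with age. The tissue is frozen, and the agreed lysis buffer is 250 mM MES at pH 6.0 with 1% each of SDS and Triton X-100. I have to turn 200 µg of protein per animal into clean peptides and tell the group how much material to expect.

Above all, I will put the lysate onto carboxylate magnetic beads at pH 6.0 and capture the protein with ethanol, using SP3. My instinct is to raise the pH to match the usual protocols, but the acidity limits artificial oxidation, and I can expect roughly 90% capture or better as it is.

Shouldn't negative beads repel SDS-coated protein? And doesn't native albumin stay dissolved in quite a lot of ethanol? Neither is a good guide, since even pure albumin binds almost completely from this buffer. Ethanol probably weakens detergent binding and aggregates the unfolded chains, while the MES screens charge.

That leaves me five steps.

1. I will lyse with 100 mM N-ethylmaleimide, leaving it out of the total-thiol controls. I will shear the DNA so it cannot hinder binding, then incubate at 55 °C for 30 minutes.
2. I will mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes.
3. I will add 400 µl of absolute ethanol, shake for five minutes, allow two on the magnet, and save the liquid.
4. I will wash the beads twice with 80% ethanol.
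5. I will digest on the beads in 50 mM HEPES, pH 7.7, using trypsin and Lys-C at 1:100 by mass each, since the pair misses fewer sites than trypsin alone. I will collect the peptides, elute again and pool.

Published support covers few sample types, so I want my own check. Multiplying the saved liquid's protein concentration by its volume and dividing by 200 µg gives the unbound fraction. My standards must contain the same detergent and ethanol. If loss far exceeds 10–20%, I will examine assay background, ethanol fraction, bead amount and shearing before suspecting pH.

I will measure peptides separately and tell the group that around 100 µg would be reasonable, because washing, digestion and elution also cost material.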